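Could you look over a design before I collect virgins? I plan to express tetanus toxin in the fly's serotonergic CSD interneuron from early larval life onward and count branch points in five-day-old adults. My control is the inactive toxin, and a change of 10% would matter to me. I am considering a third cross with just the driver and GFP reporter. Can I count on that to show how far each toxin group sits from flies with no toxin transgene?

Yes, to the precision your sample allows, because you will measure those distances directly.

Without that cross, you have to assume that the inactive line is normal. Expressed through most of development, it can slightly alter branching in this neuron, although the evidence is thin and the cause unknown. If it moves the same way as the active toxin, your measured effect shrinks, and a real 10% change could pass for nothing.

Rear all three genotypes together with the same driver and reporter. Count dendritic and terminal branch points separately in singly labeled neurons, blind to genotype. Then calculate active minus reporter-only, inactive minus reporter-only and active minus inactive, each with a confidence interval.

An interval that spans both zero and a 10% change leaves that comparison unsettled. If the two controls do differ, the extra cross won't explain why, so examine reporter brightness, a backcrossed stock and an unrelated transgene before blaming residual activity.

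Set up the third cross, and keep the inactive line too.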